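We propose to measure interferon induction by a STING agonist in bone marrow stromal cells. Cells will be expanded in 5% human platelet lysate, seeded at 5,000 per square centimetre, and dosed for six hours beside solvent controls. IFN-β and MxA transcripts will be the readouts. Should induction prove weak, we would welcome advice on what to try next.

Before raising the dose, consider that the controls are grown in a cell extract of uncertain activity. Material that has already met the equivalent of a treatment shows less change when treated. Human UDP-glucose dehydrogenase made in bacteria, for example, emerges carrying a mimic of its natural inhibitor, so the "uninhibited" enzyme is already partly inhibited. Here the lysate could be supplying stimulation, and a useful agonist would be written off.

Platelet lysate can activate IRF3, IFN-β and MxA in glioblastoma cells, and signalling persists at 2.5%. In stromal cells this is only a suspicion, which I would test first. Split the culture between lysate and 10% fetal bovine serum, initially allowing two or three passages. Compare unstimulated phospho-STAT1 and both transcripts in three independent cultures, using serum as the common reference. If serum gives a lower, stable baseline and the cells respond to added interferon, repeat the dosing there. If baselines are equally low and responses similar, keep the lysate.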